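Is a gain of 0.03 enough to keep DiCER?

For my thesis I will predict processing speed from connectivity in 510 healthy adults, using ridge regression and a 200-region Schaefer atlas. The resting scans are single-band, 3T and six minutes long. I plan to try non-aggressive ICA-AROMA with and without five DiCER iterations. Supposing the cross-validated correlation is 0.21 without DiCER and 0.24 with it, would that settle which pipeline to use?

Best answer: No, because one run of each cannot separate that gain from rerun variation. ICA-AROMA starts randomly and settles on different components each time. In short single-band resting scans, this changes prediction accuracy and cohort motion metrics even with hundreds of participants. DiCER widens the spread, and with five iterations, accuracy can differ between reruns by as much as the typical gain from changing pipelines. Setting a seed only locks in one of those results.

Keep your preprocessing, exclusions and cross-validation folds fixed, and generate about ten ICA-AROMA runs from different starts. Send each down both branches, with and without DiCER, through nuisance regression, filtering, connectivity and ridge regression. In each, also correlate the edges with mean framewise displacement to get mean QC-FC and its distance dependence. This takes about ten times the computing.

Report the mean, minimum and maximum of every outcome for each branch, and of the accuracy difference within each run. Credit DiCER with better prediction only if its advantage holds across the runs.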